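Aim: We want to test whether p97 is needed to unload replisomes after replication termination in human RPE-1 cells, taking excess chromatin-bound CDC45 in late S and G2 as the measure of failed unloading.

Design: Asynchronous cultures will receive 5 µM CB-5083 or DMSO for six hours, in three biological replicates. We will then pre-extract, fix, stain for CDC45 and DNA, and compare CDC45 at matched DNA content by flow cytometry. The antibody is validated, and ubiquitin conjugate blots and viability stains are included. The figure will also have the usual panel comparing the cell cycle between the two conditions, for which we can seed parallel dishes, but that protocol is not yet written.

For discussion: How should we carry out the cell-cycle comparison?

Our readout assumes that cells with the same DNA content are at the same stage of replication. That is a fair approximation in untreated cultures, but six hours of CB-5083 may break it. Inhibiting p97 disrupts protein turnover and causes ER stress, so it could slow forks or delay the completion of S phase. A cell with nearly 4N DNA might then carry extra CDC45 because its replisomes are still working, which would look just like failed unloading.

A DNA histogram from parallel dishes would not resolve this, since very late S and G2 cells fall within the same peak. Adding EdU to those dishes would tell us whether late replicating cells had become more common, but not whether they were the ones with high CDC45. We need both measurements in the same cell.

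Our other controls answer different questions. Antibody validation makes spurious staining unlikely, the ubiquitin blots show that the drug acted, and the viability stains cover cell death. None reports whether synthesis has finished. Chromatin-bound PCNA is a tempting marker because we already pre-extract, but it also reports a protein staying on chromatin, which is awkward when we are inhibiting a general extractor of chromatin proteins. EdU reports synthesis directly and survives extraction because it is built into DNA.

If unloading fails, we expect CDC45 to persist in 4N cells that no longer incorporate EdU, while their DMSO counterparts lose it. But a cell whose forks stalled just short of 4N would look the same, so we need to ask whether treated cells actually advance during those six hours. No endpoint snapshot shows that. Because p97 acts throughout the cycle, inhibiting it could slow every phase together, leaving the proportions normal while hardly any cells reach termination. A final EdU pulse might show weaker synthesis, but not how far cells had travelled.

We should therefore use the parallel dishes to follow a marked cohort. We label with 10 µM EdU for 30 minutes before treatment, harvest one dish as time zero, and wash the rest into CB-5083 or DMSO. At three, six and about nine hours, we measure the DNA content of labelled cells and the fractions reaching 4N or returning to G1, checking that the DMSO cohort has moved. If treated cells keep pace, excess CDC45 in G2 supports failed unloading. If they lag, the signal may include stalled forks, and we cannot assign it to unloading alone.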